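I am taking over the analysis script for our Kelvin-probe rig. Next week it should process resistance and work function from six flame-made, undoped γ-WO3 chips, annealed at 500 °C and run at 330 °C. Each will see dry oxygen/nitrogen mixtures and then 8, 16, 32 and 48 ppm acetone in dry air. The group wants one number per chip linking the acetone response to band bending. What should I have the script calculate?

I mustn't let it calibrate on oxygen automatically. This material's resistance is non-monotonic in work function over dry 0–20% oxygen, and a regression would still return a slope, one that changes with the points included.

I'll ask for oxygen steps from 20% to zero and back at operating temperature, each held until both channels plateau. The script will allow a band-bending calibration only when ln R is linear in φ and both sweeps overlap. Non-monotonic sweeps get plotted with no fit.

For those chips I'll use acetone, which behaves log-linearly on this oxide in dry air. Oxygen must stay constant, and both baselines must come from dry synthetic air. After confirming linearity and shifts well above probe noise, the script will fit ln(R/R_air) = Δφ/(mkT), with kT set to 0.052 eV. I anticipate m somewhat greater than one.

Affinity or bulk changes that scale with band bending would pass unnoticed through that fit, so I'll name the output column "apparent m, acetone".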